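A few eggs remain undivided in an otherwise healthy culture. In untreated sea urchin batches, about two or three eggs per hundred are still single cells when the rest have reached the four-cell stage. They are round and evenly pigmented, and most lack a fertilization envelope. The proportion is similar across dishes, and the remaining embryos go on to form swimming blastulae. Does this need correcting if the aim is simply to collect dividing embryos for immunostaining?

No, this needs no correction. Having 97 to 98% of eggs cleave and go on to swim is an excellent result. Round, evenly pigmented single cells without a fertilization envelope are almost certainly unfertilized eggs, and a few turn up in most batches. Keep your sperm concentration as it is, since adding more to catch the stragglers risks polyspermy and abnormal divisions.

Fix the whole sample and skip those eggs at the microscope. From the two-cell stage onward they are obvious, and if you collect at first mitosis, DAPI or Hoechst will distinguish their single compact pronucleus from condensed mitotic chromosomes.

For future batches, check about 100 eggs for envelopes a few minutes after insemination, before any envelope removal for staining. If at least 90 to 95% have them, carry on.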